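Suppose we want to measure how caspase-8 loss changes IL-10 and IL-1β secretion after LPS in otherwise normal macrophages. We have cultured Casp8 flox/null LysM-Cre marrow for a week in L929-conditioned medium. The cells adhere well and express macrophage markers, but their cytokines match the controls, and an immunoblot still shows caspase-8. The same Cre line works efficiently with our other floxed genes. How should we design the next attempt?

Switch to Casp8 flox/flox LysM-Cre donors and grow their marrow in 100 ng/mL recombinant M-CSF. The reasoning follows from the fact that we harvest only survivors.

Let E be the fraction of lineages losing all caspase-8 while progenitors still need it, L the fraction losing it later, and U the fraction retaining a working copy. If early losers die and the rest expand equally, then:

Deficient fraction at harvest = L / (L + U), where E + L + U = 1.

Early deletion therefore contributes no knockout cells. With flox/null marrow, one excision suffices, which may shift lineages from L into E. As L approaches zero, escapers make up the harvest, however efficient Cre is. Requiring two excisions may shift lineages back into L. Deficient cells can then accumulate without Ripk3 deletion or necrostatin-1, either of which would blunt the cytokine phenotype.

This timing model is untested, the effects of genotype and growth factor have not been separated, and findings elsewhere are mixed. Make both changes in a pilot, assessing yield, PCR and immunoblot against Cre-negative flox/flox littermates.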